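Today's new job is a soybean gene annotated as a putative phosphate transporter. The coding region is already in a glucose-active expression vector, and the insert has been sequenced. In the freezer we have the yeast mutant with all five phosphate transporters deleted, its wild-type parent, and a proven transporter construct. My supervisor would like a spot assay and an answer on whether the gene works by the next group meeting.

The essential step is to set up paired plates, one series with phosphate alone and one with 1 mM glycerol-3-phosphate added. Blank spots on the first would tell me only that the soybean protein can't carry the full load. On the second, the organic phosphorus sustains the cells, and even feeble uptake may give them an edge. I need both before I say "inactive."

That same supplement, again at 1 mM, will get my selective precultures to an OD₆₀₀ of 1. Then I wash, starve for phosphorus for four hours, reset to 0.5, and spot tenfold dilutions on 0, 0.1, 1 and 10 mM phosphate beside the controls. I should allow about three days at 28°C with the supplement and up to six without.

What would convince me? Mere growth won't, because empty-vector cells get fed too. I want to see the candidate beat them on the same plate, by more than it does at zero phosphate. The approach has a short track record and an unoptimized dose, so I'll check any edge by liquid growth and cellular phosphorus content.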